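Yeast display is meant to put a protein on a cell's surface, where its binding can be measured. Yet a receptor's entire outer portion may display poorly when a slightly trimmed version displays well. A short, water-repelling stretch left at one end probably makes it aggregate inside the cell.

Geneticists meet something similar when they whittle down a protein. Activity can vanish as cuts enter a region, then partly return once the region is gone, possibly because the stub was interfering. In both cases, a capable molecule is let down by something still attached.

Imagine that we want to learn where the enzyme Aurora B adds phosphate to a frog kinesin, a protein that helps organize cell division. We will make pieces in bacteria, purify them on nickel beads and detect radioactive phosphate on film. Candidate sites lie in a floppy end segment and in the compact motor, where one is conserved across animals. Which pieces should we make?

Here the troublesome attachment would be the surplus motor surrounding that conserved site. A bacterially made kinesin fragment can leave the film blank even though a smaller piece of it labels efficiently, probably because the larger one misfolds. How often is unknown, but the result would steer all attention to the floppy end.

So design around the sites. Make the end segment, and cover each motor cluster twice, with a longer piece and one of about 120 amino acids nested inside it. Set a region aside only if short, soluble pieces fail too. Check positives in the natural protein, as trimming can reveal normally buried sites. Then mutate conserved sites from every positive region and test their function, whether their bands were dark or faint.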